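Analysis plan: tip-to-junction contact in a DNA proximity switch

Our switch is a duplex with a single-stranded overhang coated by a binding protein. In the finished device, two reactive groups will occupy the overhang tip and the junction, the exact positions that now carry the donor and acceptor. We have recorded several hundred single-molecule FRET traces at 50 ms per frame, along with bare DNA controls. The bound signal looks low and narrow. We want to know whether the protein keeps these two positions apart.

We will analyze the existing construct as it stands. Low tip-to-junction FRET becomes misleading when it is used to claim that an overhang never loops back, because the tip can approach the duplex away from the acceptor. That claim would require comparing several acceptor positions. Our question concerns only the separation of the two labeled sites, so additional placements are unnecessary.

We will correct intensities for background, donor leakage and detection efficiency, and discard frames after either dye bleaches. We will then compare the bound and bare distributions and estimate separation from r = R0(1/E − 1)^(1/6), where E is efficiency and R0 is the Förster radius. Distances will be treated as approximate because dye orientation and environment affect them.

Each trace will also be inspected for brief rises in acceptor signal with matching falls in donor signal, which a pooled histogram could hide. If none appear, we will report that no close approach between tip and junction was detected at 50 ms resolution in the bound complex.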